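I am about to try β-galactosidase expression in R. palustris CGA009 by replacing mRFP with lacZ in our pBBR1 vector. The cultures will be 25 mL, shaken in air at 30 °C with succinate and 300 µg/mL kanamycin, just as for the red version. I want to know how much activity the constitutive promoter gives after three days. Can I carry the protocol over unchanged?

Change the marker along with the cargo. Kanamycin and gentamicin maintain your red plasmid equally well, but pBBR1-lacZ under kanamycin averages less than one copy per chromosome. The flasks still turn cloudy, so nothing warns you that the activity is too low.

Install a gentamicin resistance gene and grow with 300 µg/mL gentamicin sulfate. You can expect several to tens of copies and severalfold higher activity. It may be that kanamycin kills too slowly to clear cells that lose the plasmid, but you needn't settle that to use the fix.

Don't shop for a drug by how fast it halts wild type. Ampicillin wins that race and still leaves more dark cells with pBBR1-mRFP.

If you must keep kanamycin, grow three independent transformants for the full three days and run qPCR on total DNA for the marker and chromosomal dxs. Include wild type and your existing red strain. Keep it only if all three show several marker copies per dxs and consistent activity. If any falls below one, move to gentamicin and retest.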